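An attachment that survives preparation may fail under a new liquid or force, leaving a different surface to be measured. Enzymes anchored to zeolite grains by a peptide illustrate this. After mild crosslinking they endure ordinary washing, but a releasing solution strips some off, and the grains lose activity.

Fluorescent gelatin, used to reveal matrix digestion, can also leave its support. Certain cancer cells tear it from the glass, probably through stronger traction, and the bare areas exaggerate digestion. In both, removal imitates destruction.

**Worked case**

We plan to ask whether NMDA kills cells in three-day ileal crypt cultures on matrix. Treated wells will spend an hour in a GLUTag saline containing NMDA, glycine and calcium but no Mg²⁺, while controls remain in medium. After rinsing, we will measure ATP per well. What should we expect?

This readout counts only what stays attached, and anything dislodged by unfamiliar liquid is scored as dead. The crypts are equivalent to the enzyme, and the saline to its releasing solution. ATP is therefore likely to fall, suggesting toxicity even if NMDA is harmless.

Established crypts can detach rapidly without Mg²⁺, regardless of the calcium present or the tolerance of GLUTag cells. This rests on sparse evidence and probably reflects failing integrins. Give both groups the same saline, with 1.2 mM Mg²⁺ during treatment and rinses. To relieve channel block, first pilot 0.6, 0.3 and 0.1 mM without NMDA, and adopt a lower level only if crypt counts and LDH leakage match those at 1.2 mM.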